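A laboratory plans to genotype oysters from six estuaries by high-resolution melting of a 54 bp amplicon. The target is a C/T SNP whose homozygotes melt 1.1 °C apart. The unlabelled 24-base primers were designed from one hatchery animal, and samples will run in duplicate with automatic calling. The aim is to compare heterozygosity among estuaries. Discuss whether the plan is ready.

**Model answer:** Overlapping homozygotes are the familiar worry, but 1.1 °C is ample separation. However, one recognition step is being applied to diverse sequences, and those it recognises poorly will read low. Likewise, probes for a single transcript in single-cell assays can give enormously different counts, possibly because they bind unequally.

Wild chromosomes may differ from the hatchery sequence beneath the primers. Heterozygosity could then be underestimated, with both duplicates agreeing.

In plants, even a 5' mismatch can shift heterozygotes toward the matched homozygote, probably through unequal amplification. In oysters this is a suspicion to test first. Screen about two dozen animals across the estuaries, and repeat any with extra heterozygote shapes. Sequence about 500 bp with outside primers from every curve group, including apparent homozygotes, and replace the assay if a primer site varies.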